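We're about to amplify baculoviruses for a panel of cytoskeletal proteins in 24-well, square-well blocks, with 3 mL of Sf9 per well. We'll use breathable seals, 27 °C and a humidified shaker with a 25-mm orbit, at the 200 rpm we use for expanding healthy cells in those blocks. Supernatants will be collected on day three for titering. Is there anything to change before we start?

Your evidence for that speed comes from smaller cells than the ones you'll need to keep suspended. A mixing test vouches only for particles that sink no faster than those tested, and even modest enlargement matters, because diameter enters the settling rate as a square.

Here the test particles are healthy Sf9, while the virus will come from swollen ones. If those drop out, you may get uneven titers and mistake them for differences between viruses.

This does happen in 2-mL, 96-well plates with round wells and U-bottoms on a 3-mm orbit. There, Hi5 and infected Sf9 need about 1,200 rpm, and a slower speed that grows healthy Sf9 shouldn't be kept even for amplification. For your blocks I can only suspect it. Don't copy that rpm, because square wells and a wide orbit produce different flow, and even matching acceleration gives only a first guess.

Run infected pilot blocks at 3 mL, using your present speed and several higher ones within the shaker's rating. Once swelling is obvious, check for a deposit as soon as the platform stops, and count the upper liquid before and after resuspension. An increase reveals settling. Start the panel at a speed that gives no deposit, maintains viability, leaves the seal dry and produces titers comparable with a flask.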